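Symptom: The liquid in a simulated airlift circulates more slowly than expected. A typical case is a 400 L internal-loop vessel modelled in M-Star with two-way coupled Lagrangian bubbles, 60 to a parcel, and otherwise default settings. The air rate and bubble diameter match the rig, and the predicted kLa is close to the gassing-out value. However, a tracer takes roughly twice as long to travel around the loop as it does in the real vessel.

Check the third-law coupling exponent, n, before changing the mesh or drag law. A parcel of N bubbles pushes on the liquid with N^n times one bubble's force. M-Star has defaulted to n = 0.5, so 60 bubbles push like eight and circulation roughly halves. The slower loop retains gas longer, which preserves interfacial area and keeps kLa believable.

To correct this, confirm the setting in your version and set n = 1. Smaller parcels are a poor remedy, because even ten bubbles per parcel should lose about a third of the velocity at the default. Then choose the smallest parcel you can afford, since large, fully coupled parcels bias kLa somewhat low. Compare time-averaged velocity, holdup and kLa separately with an N = 1 run, scaled down if necessary, and validate against measured circulation and holdup.

In industrial vessels, n = 1 can destabilize the run. Look for an erratic free surface or local gas fractions above one. If either appears, try 0.9, remembering that only the fraction N^(n−1) of the force is transmitted.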